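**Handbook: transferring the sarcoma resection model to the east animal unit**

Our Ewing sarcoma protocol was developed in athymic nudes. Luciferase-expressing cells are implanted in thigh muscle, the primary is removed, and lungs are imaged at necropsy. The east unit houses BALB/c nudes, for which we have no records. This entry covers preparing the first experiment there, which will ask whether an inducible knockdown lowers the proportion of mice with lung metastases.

1. **Specify histology as the primary endpoint.** A strain change can shrink metastases without evidently making them rarer. Expect almost no luminescent lungs, although half or slightly more of controls may be affected. Larger groups cannot fix that.
2. **Pilot about ten untreated mice, ideally beside athymic nudes.** Evidence is limited and laboratories differ, so check this expectation here.
3. **Resect at 0.8–1 cm³.** Matching volume keeps hosts comparable, and later surgery warns of smaller deposits.
4. **Image, then fix, all lungs.** Dark ones can contain tumor. The fraction of histology-positive lungs that glow shows whether imaging is usable.
5. **Score evenly spaced H&E sections.** Log incidence, number and size separately, since they can change independently. Verify ambiguous foci with a human tumor marker.
6. **Recut negative blocks.** New foci mean that sampling must be denser.
7. **Power on histological incidence,** because that is what you will compare. For 60% versus 30%, allow about 42 evaluable mice per arm (80% power, two-sided 5%).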